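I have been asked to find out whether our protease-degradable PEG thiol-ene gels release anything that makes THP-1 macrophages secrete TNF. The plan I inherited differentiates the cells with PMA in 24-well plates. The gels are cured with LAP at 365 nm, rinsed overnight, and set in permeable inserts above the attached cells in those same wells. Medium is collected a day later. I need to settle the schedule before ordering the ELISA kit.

These readings will come from cells that stay on their original plastic and respond to whatever diffuses out of a finished gel. Does anything about that call for a different order of work?

Order matters when THP-1 cells are mixed into the precursor and sit through photopolymerization. Macrophages made on plastic can survive that poorly, even when monocytes cope well. Radicals are the suspected cause, though detachment and unsuitable adhesion ligands may contribute. For that design I would encapsulate monocytes, then give 200 nM PMA for 72 hours. I would also check it with live/dead staining, since labs have had mixed results.

Here, though, the gels are cured and rinsed before they go near a cell. The polymerization radicals will be long gone, and nothing gets lifted or embedded. Differentiating on plastic is right.

I will keep the schedule, wash out the PMA, and add the inserts. Empty inserts will give the baseline and LPS the positive control, and I will report TNF per viable cell as usual.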